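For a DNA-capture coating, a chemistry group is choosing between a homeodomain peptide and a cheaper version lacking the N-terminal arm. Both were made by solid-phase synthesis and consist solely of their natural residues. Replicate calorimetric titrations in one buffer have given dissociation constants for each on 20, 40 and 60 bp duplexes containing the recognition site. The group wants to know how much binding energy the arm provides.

Take R = KD(armless)/KD(complete) directly at each length. Since each titration reflects a binding free energy of kT ln KD per molecule, with KD in molar units, subtraction gives the arm's contribution as kT ln R. Tenfold corresponds to about 5.7 kJ/mol at 25 °C.

With tagged constructs, an extra energy term can survive this subtraction, because a tag may block contacts that only the shortened molecule depends on. These peptides contain only their natural residues, so that term is absent. Report the three energies with their replicate errors. No further constructs are needed.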